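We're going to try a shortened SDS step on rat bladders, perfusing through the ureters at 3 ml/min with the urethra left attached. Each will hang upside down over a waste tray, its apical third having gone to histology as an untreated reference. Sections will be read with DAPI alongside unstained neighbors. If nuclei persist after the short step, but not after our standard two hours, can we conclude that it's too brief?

Autofluorescence might pass for residual staining, but your unstained sections will reveal that. Perfusing a hollow organ also brings trapped fluid to mind. A bladder that must empty through its urethra fills and retains extra DNA, probably because debris settles back from the pool, and this can be mistaken for insufficient detergent.

That requires a chamber able to hold liquid. Taking your reference sample leaves each bladder wide open at its lowest point, so both groups will drain freely. You can read the result in the ordinary way: the short exposure is insufficient under these conditions, and you should keep the two-hour step.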